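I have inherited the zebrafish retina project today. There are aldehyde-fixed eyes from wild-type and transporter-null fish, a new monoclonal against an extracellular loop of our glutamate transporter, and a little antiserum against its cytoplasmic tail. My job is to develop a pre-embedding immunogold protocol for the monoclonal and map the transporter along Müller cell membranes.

First I must find which side this monoclonal actually labels, by permeabilizing a pilot batch and tallying gold on both sides of crisp membrane cross-sections. Immunogens can mislead: K57/1, raised against an extracellular Kv4.2 loop, specifically labels the cytoplasmic side in fixed rodent brain. That isolated example cannot predict my result, but it means I shouldn't dismiss inner gold as background. I'll compare with the tail antiserum, confirm the compartment with peroxidase, and require the signal to disappear in null fish. Only then will I choose where to count.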